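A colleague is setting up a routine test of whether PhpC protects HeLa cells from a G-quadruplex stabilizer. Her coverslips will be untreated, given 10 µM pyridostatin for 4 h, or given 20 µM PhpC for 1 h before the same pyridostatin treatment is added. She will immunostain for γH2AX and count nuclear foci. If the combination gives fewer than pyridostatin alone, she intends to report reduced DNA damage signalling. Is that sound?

Yes, her comparison answers her question. Judging a combination against the stabilizer alone becomes misleading when G-quadruplex foci are stained with azMultiTASQ in pre-extracted, fixed cells, because PhpC by itself raises the cytoplasmic count severalfold. She is counting γH2AX foci, which PhpC alone leaves unchanged in HeLa cells. Both treated groups therefore start from the same baseline, and a lower count with the combination reflects a weaker damage response to pyridostatin. She should run the three groups as planned and compare the combination directly with pyridostatin alone.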